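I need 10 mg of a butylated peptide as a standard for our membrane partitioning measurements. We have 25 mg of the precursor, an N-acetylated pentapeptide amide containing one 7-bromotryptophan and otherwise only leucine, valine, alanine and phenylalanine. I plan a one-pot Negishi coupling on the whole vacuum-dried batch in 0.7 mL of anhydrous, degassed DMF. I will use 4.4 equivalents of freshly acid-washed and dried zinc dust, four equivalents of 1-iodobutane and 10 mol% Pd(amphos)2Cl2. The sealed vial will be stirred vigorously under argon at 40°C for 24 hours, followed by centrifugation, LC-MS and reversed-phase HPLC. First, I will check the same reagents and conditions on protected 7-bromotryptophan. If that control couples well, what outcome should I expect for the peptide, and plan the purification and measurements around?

Your precursor should weigh roughly 750 daltons, so 25 mg is about 33 µmol, and you need an isolated yield a little above 40 percent. The side chains are chemically undemanding, with no sulfur or basic groups to tie up palladium. There are several amide and indole hydrogens, but alkylzinc iodides tolerate these fairly well in DMF, and you have an excess. A good control would also establish that the zinc is active and that coupling outruns debromination and butyl isomerization.

What that control cannot establish is whether the peptide stays dissolved. You are asking for about 36 mg per mL, nearly 50 mM, of an uncharged molecule capped at both ends and built entirely from hydrophobic residues. Such sequences readily stack into hydrogen-bonded sheets and can gel or precipitate even in DMF. A single protected amino acid has no comparable backbone. Warming to 40°C and the zinc salts that accumulate may help, but I would not count on them, and adding a butyl group will not remove the tendency.

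Aggregation would hurt particularly here, because the reagent must form on the surface of stirred zinc dust. A gel would immobilize the metal and withhold the aryl bromide from the catalyst while the organozinc slowly decayed. Centrifugation could then discard precursor and product with the zinc, so that LC-MS of the supernatant misrepresented the batch. Whatever remained would be a poorly water-soluble mixture of similar peptides, prone to broad peaks and losses on the column. You could easily finish well short of 10 mg with no clean precursor left.

I would expect incomplete conversion and poor recovery even after a good control, and I would not schedule measurements around 10 mg yet. My confidence is moderate, since aggregation depends on residue order. Hold back the batch and run about 2 mg at the same concentration, watching for gelling and analyzing both the supernatant and a DMSO extract of the pellet. Commit the rest only if that trial supports the yield you need.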